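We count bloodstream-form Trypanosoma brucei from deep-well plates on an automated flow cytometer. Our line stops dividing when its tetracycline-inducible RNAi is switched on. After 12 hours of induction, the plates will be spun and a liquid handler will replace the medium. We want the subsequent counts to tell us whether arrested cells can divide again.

Each exchange leaves a fraction f of the dose C, so n exchanges leave C × fⁿ, plus whatever cells retain. Arrest saturates as C rises, but carryover keeps increasing and could mimic permanent arrest. The best C is therefore the lowest that fully arrests.

Titrate doxycycline below and above 300 pg/ml, choosing the lowest concentration that matches routine induction in every repeat. Despite its potency, so little doxycycline can wash out sufficiently for recovery. Tetracycline needs roughly 2 ng/ml and reportedly varies more. These figures rest on one VSG RNAi line, so titrate yours.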